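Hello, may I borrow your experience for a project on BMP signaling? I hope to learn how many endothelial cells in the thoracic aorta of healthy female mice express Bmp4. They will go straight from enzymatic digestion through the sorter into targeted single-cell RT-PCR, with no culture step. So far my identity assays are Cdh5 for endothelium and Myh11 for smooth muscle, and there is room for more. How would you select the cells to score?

Sort some smooth muscle from the same suspension and compare how much Myh11 the two groups contain. Your assay picks up a small amount throughout fresh mouse aortic endothelium, from a source yet to be identified, so rejecting every positive would empty your dataset.

Provided the levels are plainly separate, draw your limit between them and keep Cdh5-positive cells with weak or undetected Myh11. Treat overlapping cells as ambiguous. Use your spare slots for endothelial Gpr116 and Eltd1 and smooth muscle Lgr6 and Mrgprf. If the first pair is expressed and the second is low or missing, score Bmp4.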